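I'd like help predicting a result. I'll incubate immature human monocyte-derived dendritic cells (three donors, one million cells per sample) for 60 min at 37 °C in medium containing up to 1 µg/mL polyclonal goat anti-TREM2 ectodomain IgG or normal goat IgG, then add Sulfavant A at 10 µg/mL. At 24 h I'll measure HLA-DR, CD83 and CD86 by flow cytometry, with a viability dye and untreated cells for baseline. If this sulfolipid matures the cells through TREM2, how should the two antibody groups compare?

Your comparison depends on the antibody making TREM2 unavailable to the lipid. At 1 µg/mL you have about 7 nM IgG, or roughly four million molecules per cell in a millilitre, which should comfortably exceed receptor numbers. Sulfavant A is roughly a thousandfold more concentrated, so it might compete, but much of it will be aggregated or protein-bound. An affinity-purified polyclonal with an hour's head start should bind far more tightly and may also remove receptor from the surface. Competition is more likely to leave inhibition incomplete than to erase it.

If you reached the wrong answer with good viability, a quiet baseline and a normal response in the goat IgG group, I would look at the preincubation. A bivalent polyclonal can cluster TREM2 and signal through DAP12, which normal goat IgG cannot mimic. If that raised the markers by itself, the two groups could look alike and you would wrongly dismiss TREM2. Some early signalling is quite plausible. To hide the block entirely, however, it would have to produce about as much maturation at 24 hours as the lipid does. Sustained activation is favoured by immobilised or further cross-linked antibody, whereas soluble antibody tends to give a brief signal followed by internalisation. I therefore think complete masking is the less likely outcome, although wells containing each antibody without Sulfavant A are worth adding, since untreated cells cannot reveal it.

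If Sulfavant A acts through TREM2, expect the normal IgG group to raise HLA-DR, CD83 and CD86 above baseline, and the anti-TREM2 group to show smaller rises at similar viability. Inhibition should be strongest at 1 µg/mL, probably partial, and clearest for CD83 and CD86, because immature cells already carry plenty of HLA-DR. If the anti-TREM2 group is instead equal or higher, check the antibody-only wells before counting that against TREM2.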